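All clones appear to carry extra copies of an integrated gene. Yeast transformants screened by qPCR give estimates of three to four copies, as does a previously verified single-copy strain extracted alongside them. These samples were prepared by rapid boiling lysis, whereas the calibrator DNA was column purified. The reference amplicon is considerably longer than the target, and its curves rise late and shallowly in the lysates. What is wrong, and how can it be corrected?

The extra copies are almost certainly an artifact, since the single-copy control shows them too. The long reference amplifies poorly in lysates but normally in the purified calibrator, inflating the ratio. A lag of just two cycles gives a fourfold error.

There are two likely contributors:

1. Inhibitors in the lysate are the best bet, because shallow curves indicate reduced efficiency. Dilute the lysates or purify the DNA.
2. Boiling may have fragmented the DNA, leaving fewer intact long templates. This delays curves without much changing their shape, and calls for gentler extraction or a shorter amplicon.

To distinguish them, run the single-copy lysate neat, at 1:10 and at 1:100 with both assays. An estimate that falls toward one indicates inhibition, whereas a persistent excess with normal curve shapes points to damage.

For the repeat, prepare all strains identically and use the verified single-copy strain from that batch as the calibrator. Choose a reference amplicon in ACT1 or ALG9 that matches the target length, ideally 80 to 150 bp, and confirm that both efficiencies are similar and within 90 to 110%. If lysates remain erratic, use zymolyase followed by column purification.

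Most clones are probably single copy, as they match the control, but confirm those you keep using purified DNA.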